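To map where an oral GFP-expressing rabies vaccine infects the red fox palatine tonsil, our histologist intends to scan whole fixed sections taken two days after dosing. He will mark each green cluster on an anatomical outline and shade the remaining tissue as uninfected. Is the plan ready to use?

The shading could hide infection. At this stage, some cells contain viral nucleoprotein (N) with no visible GFP, although images alone don't tell us how many. He should stain for N, set thresholds on uninfected tonsil, map every N-positive candidate, and overlay GFP as a separate layer. If N-only cells are plentiful, he needs cell-type markers, because immune cells also enter the epithelium and might carry ingested antigen. He should then map intact epithelial cells with inclusions as infected and give phagocytes and debris their own symbols. If N-only cells are rare, he can keep the green map.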